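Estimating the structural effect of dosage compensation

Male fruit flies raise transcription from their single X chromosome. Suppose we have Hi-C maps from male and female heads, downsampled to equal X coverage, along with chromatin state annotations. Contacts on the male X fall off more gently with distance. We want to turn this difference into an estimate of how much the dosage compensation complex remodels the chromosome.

Fly homologs pair in somatic cells, and pairing appears to stiffen the fibre. A lone X should therefore make relatively more distant contacts even without compensation, and equal coverage leaves this effect intact. Simulate the X as a polymer twice, with homologs tethered and with them apart, keeping chromatin states identical and letting the chains refold. Fit log contact frequency against log separation over 50–375 kb. Subtract the simulated slope shift from the measured sex difference. Treat the remainder as only tentatively due to compensation, because the correction rests on one model.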